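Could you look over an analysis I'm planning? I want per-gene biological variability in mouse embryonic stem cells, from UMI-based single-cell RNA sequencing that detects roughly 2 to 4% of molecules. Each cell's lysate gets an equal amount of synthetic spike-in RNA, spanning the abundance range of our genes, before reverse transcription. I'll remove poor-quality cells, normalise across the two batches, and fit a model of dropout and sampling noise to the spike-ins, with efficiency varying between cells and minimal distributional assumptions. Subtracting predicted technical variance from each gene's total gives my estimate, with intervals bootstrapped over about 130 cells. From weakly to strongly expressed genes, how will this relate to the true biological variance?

The main thing to weigh is whether the spike-ins miss technical noise, since any remainder would be counted as biology. They bypass lysis and differ from cellular mRNA in structure and poly(A) tails. At 2 to 4% detection, however, noise in weak genes is dominated by random sampling of molecules, which behaves the same way for both at a given observed count. Your spike-ins cover that range, UMIs remove most amplification noise, and you model efficiency differences between cells without forcing a distribution. Uneven lysis would have to be substantial to matter: a residual 10% variation adds only about 0.01 to squared CV, noticeable mainly for very stable, abundant genes. A different average capture rate would affect conversion to absolute molecule numbers, but largely cancels in squared CV.

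Precision is the greater limitation. A gene with ten molecules per cell gives about 0.3 counts, so its technical squared CV is around 3. With 130 cells, the uncertainty after subtraction is roughly 0.4 or more, which can rival the biological value. At 300 molecules, the sampling term is only about 0.1 and the estimate is much tighter. Keep negative estimates when summarising, because truncating them would create upward bias.

I would expect your estimates to track true biological variability across the expression range, without substantial systematic inflation at the low end. They should be good for moderate and strong genes, and noisy but approximately centred for weak ones, whose intervals will often include zero. The plan is sound.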